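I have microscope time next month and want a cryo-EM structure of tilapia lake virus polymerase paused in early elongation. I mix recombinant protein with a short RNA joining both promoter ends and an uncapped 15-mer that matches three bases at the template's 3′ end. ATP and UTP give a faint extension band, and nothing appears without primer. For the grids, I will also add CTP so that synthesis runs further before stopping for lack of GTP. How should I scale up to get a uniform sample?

Your primer has three matches and has never been tested with CTP. In this polymerase, template base 2 sits at +1, the incoming nucleotide site, while base 3 is held in its own pocket. Your primer is therefore poorly seated, and CTP, which pairs with base 2, will probably outcompete it. You could freeze grids containing almost no elongating enzyme. Do the following at small scale first.

1. Remove the primer's 3′ nucleotide. The resulting 14-mer has two matches and ends opposite the +1 base. This is the change that matters most, even though the predicted duplex is weaker.

2. Run the old and new primers side by side with ATP and UTP, with those plus CTP, and with all four NTPs. I expect the old band to disappear with CTP and the new primer to keep working. The evidence is qualitative and competition has not been measured directly, so get this gel before committing protein.

3. Repeat the no-primer control in each mix with a labelled NTP, but take no reassurance from an empty lane. The enzyme can bind CTP without making detectable unprimed RNA. Include a dinucleotide complementary to the first two template bases. If it extends while your primer does not, the protein is active and priming is at fault.

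4. Verify the pause without GTP. Add the primer length to the last template position copied, then subtract the overlap. For your new primer, that is the position plus 12. Bands about two nucleotides longer may reflect misincorporation. In the lane with all four NTPs, your joined template may give two long products about ten nucleotides apart, possibly from stopping at or reading through the bound 5′ hook.

Scale up once the exact mix intended for the grids gives a dominant product of the predicted length.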